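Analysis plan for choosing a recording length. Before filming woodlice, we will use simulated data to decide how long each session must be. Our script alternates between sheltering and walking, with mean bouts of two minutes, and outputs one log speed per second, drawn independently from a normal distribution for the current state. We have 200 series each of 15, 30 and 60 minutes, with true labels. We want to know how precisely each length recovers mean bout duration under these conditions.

We will fit a standard two-state hidden Markov model with Gaussian emissions. That choice causes trouble when tracks contain outliers, such as tracking jumps or sudden jerks, because one extreme frame can force a false switch. Such data call for Student's t emissions, a shared covariance and a fixed switching penalty. Our script draws every value from a normal distribution, so there are no excess outliers and the Gaussian likelihood is correct.

For each series, we will estimate the state means, variances and transition probabilities by Baum-Welch. We will use several starting points and retain the fit with the highest likelihood. The faster state will be labelled walking. Mean bout duration will be calculated as one second divided by the fitted probability of leaving the state.

We will summarize bias and spread relative to the true two minutes at each recording length, and compare Viterbi labels with the known sequence. These figures will describe precision under ideal measurement. When real footage is available, we will inspect its residuals before choosing an emission model for it.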